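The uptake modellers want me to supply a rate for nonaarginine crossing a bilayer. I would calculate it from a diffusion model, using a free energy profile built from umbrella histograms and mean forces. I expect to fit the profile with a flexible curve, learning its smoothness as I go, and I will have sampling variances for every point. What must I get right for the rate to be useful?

The barrier enters the rate exponentially, so the profile comes first. If I learn a Gaussian process kernel with noise pinned to those variances, the length scale will collapse and my profile error will grow roughly sixfold. I need two free noise parameters, one for histogram energies and one for forces, with priors reaching well above sampling error. I will sample them alongside length scale and amplitude under leave-one-out scoring. Then I will compute rates from the sampled profiles and hand over their distribution, warning that it probably understates the uncertainty.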